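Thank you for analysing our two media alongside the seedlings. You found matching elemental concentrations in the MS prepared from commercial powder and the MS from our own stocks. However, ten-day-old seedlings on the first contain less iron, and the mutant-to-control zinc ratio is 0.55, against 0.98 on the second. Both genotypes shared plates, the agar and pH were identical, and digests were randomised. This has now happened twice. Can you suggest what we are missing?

The likeliest missing variable is a chelator, and I would check citrate first. Elemental analysis measures total metals, so two media can match while differing in chelator content. Citrate is absent from standard MS, but a commercial powder can contain it. It can lower seedling iron and affect zinc differently in mutant and control, so sharing plates does not cancel it. Whether your mutant responds this way needs testing.

The other candidate is spare EDTA, which lowers free zinc and could arise in two ways. The powder may contain more EDTA relative to iron: 37.3 mg/L of disodium EDTA gives 100 µM as the dihydrate but 111 µM if anhydrous, against 100 µM iron. Alternatively, the iron may be less completely chelated. Homemade stocks usually combine iron and EDTA beforehand, whereas ferrous sulfate in a powder dissolves alongside phosphate. Any iron that precipitates still counts in a whole-medium digest, but leaves its EDTA free to bind zinc. Old or damp powder, or different autoclaving or light exposure, could also contribute.

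First, ask the supplier for the full composition, including citrate, stabilisers and the exact iron and EDTA salts, and compare the molar amounts with yours. Then prepare both media without agar, autoclave them, let them stand for a few days, and send samples taken before and after 0.2 µm filtration. Acidify only after filtering, or you will redissolve the precipitate. Greater iron loss from the commercial medium would indicate precipitation.

The most informative plant test is to grow both genotypes on each medium unchanged, your own with 50 and 100 µM citrate, your own with 10 and 30 µM extra EDTA, and the commercial one with 15 µM extra zinc sulfate. Halve these additions for half MS, match pH and harvest age, and use four plates per treatment, with the plate as the replicate, or four pools of plates if tissue is limiting. If either chelator, at about the powder's concentration, lowers iron and brings the zinc ratio towards 0.55, it is the likely explanation. Rescue by zinc points to limited availability. If nothing shifts the ratio, try a fresh powder lot.

For routine work, use your own stocks with a fixed EDTA to iron ratio, stored dark, and add citrate as a separate treatment. Report the medium's source and citrate content. Both results may well be valid, with the defect showing only when citrate is present or zinc is scarce, which a low-zinc series would help distinguish.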